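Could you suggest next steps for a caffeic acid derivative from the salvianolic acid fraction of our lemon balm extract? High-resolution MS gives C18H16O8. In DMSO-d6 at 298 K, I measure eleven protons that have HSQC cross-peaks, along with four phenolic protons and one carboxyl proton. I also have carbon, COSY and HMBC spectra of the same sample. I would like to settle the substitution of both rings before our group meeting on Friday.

You can assign the rings from what you have. Acids of this family sometimes lose C–H signals to broadening in DMSO-d6, which leaves the count short of the formula and makes rings look too substituted. Your eleven C–H and five exchangeable protons supply all sixteen hydrogens, so none is hidden, and neither added D2O nor warming is needed.

Group the aromatic protons by COSY, read ortho and meta relationships from couplings near 8 and 2 Hz, and join the rings to their side chains by HMBC. Then compare your shifts with published values.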